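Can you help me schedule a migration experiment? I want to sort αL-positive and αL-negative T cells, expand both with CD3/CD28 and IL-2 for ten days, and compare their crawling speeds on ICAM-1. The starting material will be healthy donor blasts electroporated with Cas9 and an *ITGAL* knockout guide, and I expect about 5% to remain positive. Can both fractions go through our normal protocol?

They can. The worry about αL-positive cells failing to grow, itself anecdotal, applies to natural revertant memory T cells from people with αL deficiency. Your positives are ordinary donor blasts that escaped knockout, so that concern does not arise.

Allow surface αL to decline after editing, then sort enough cells to seed the smaller fraction well. Keep both fractions at matching densities beside a non-targeting guide control, and recheck αL purity before imaging. Use your normal ten-day expansion for all three cultures.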